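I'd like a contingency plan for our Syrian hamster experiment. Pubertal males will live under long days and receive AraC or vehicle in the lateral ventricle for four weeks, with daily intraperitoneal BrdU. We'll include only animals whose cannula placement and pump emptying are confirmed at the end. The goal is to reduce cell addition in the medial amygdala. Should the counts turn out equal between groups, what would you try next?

A failed pump or misplaced cannula is the obvious suspect, but your inclusion rule deals with those. Notice, though, that your two compounds take different roads, and only one has a long passage through tissue. A drug that is being cleared throughout such a passage may be spent before the end, however faithfully it is delivered. Blood brings your BrdU close to the amygdala's progenitors, while AraC must work its way out from the ventricle. Equal counts could therefore mean unexposed cells, and it would be a mistake to call them resistant.

This seems to happen in rats, where ventricular AraC and BrdU both act mostly on periventricular progenitors and miss the medial amygdala. Clearance is only the probable explanation, and hamsters need their own check.

Keep your BrdU systemic, and before raising the AraC dose, count a periventricular region in the same brains. The anteroventral periventricular nucleus would do, so save those sections. If it shows no reduction either, revisit the dose and the drug solution. If it is depleted while the amygdala is not, the infusion works but probably misses your progenitors. You could then change targets or try infusing AraC locally. Treat local infusion as unproven until it lowers amygdala counts against a vehicle cannula at the same site.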